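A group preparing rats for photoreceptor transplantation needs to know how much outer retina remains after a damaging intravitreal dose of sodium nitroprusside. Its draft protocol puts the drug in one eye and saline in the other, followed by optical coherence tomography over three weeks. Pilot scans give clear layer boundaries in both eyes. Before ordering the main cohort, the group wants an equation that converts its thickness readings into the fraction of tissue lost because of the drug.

Begin with what determines each reading. Let B be an eye's starting thickness and v the fraction lost through injection and time. Let d be the additional fraction lost to the drug in the dosed eye, and s any additional loss it causes in the opposite eye. Final thickness is then:

- B(1 − v − d) in the dosed eye.
- B(1 − v − s) in the opposite eye.
- B(1 − v) in a rat given only saline.

With equal starting thicknesses, comparing a rat's two eyes gives:

1 − dosed/opposite = (d − s)/(1 − v − s).

When v is small and s is zero, this approximates d. When s equals d, it gives zero however severe the injury. Subtracting the two eyes' losses from baseline also fails, because it gives d − s.

We cannot assume that s is zero. In ground squirrels, damaging nitroprusside doses can injure the opposite, vehicle-injected eye. The evidence is thin, the mechanism is unknown, and rats may differ, so the experiment must measure s.

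1. Randomize some rats to saline in both eyes, matching age and timing. These animals supply v, without which d cannot be isolated. Allow for dosed rats that do not respond.
2. Collect volume scans of both eyes at baseline and on days 1, 3, 7, 14 and 21. Assess thinning from day 14, confirming that early distortion has settled.
3. At several registered locations, calculate L = 1 − follow-up/baseline, which cancels B. Average within each eye, then across both eyes of each control rat.
4. Estimate d as mean L in dosed eyes minus mean L in controls, with the rat as the independent unit.
5. Estimate s as mean L in opposite eyes minus mean L in controls.
6. Have a masked grader record outer band integrity, lesion extent and the number of affected eyes, since means can conceal patchy damage.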